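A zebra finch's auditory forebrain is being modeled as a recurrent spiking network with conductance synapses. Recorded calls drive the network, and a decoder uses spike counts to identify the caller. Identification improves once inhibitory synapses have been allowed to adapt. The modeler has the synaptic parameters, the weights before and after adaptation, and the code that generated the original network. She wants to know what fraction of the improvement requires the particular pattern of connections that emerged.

These accuracies arise from two changes that happen together. Plasticity raises average inhibition, which can make firing asynchronous, irregular and easier to decode. It also arranges individual weights, giving more inhibition to more strongly driven cells. Call the accuracy gained from the average B, and any further gain from the arrangement S. Then

trained = initial + B + S.

Shuffling seems to remove only S. However, it also hands heavily driven cells weights that were fitted to quiet ones, which can destabilize activity at a cost D:

shuffled = initial + B − D.

The drop after shuffling is therefore S + D, which can be large even when S is zero. Isolating S takes a network with the final balance whose weights were never fitted to any cell.

First, express that balance. The charge a synapse delivers is roughly its peak conductance times its decay time times its driving force, so

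g = (G_I × τ_I × |V_rest − V_I|) / (G_E × τ_E × |V_rest − V_E|).

Here G is mean peak conductance including the weights, τ is decay time, V_rest is resting potential, and V_I and V_E are reversal potentials.

Second, generate weights from the original distribution, because drawing from the learned one would bring D back. Since g is proportional to G_I, multiplying inhibitory weights by g_trained/g_initial matches the balance. Play the same calls with plasticity off.

Third, confirm that rates, interspike interval variability, pairwise correlations and variance in the leading principal components resemble the trained network's. Otherwise, sweep g and select it by those measures.

Fourth, refit the decoder for every frozen network and test on held-out calls. Now matched ≈ initial + B, which gives

F = (trained − matched) / (trained − initial) ≈ S / (B + S).

Estimate an interval across seeds. An F near zero means balance is enough for caller identity, while a clearly positive F supports a role for learned structure. Remembering syllable order could depend more on structure and needs its own test.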